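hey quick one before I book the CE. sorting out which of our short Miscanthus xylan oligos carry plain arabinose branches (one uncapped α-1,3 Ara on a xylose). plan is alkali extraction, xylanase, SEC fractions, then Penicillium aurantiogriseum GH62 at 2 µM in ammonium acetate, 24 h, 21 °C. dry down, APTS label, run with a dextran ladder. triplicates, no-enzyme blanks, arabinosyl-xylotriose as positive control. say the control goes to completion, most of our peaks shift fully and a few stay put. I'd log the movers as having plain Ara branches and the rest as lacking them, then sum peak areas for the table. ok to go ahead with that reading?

The movers and the stationary peaks need separate arguments. GH62 removes single arabinoses from monosubstituted xylose and generally leaves capped branches and doubly substituted xylose alone. It can also cleave α-1,2 linkages, but single branches in grass xylan are mostly α-1,3, so a shift is reasonable evidence for your structure. Alkali strips ferulate and acetate, so esters shouldn't block digestion, and your table will describe the extracted xylan. APTS adds one label per reducing end, which makes summing areas reasonable too.

The weaker step is treating no shift as no branch. GH62 is suited to polymeric arabinoxylan and positions the arabinose by binding several backbone xyloses along a cleft. Your short fragments may offer too little backbone, carry the branch at an awkward end position, or have a neighbouring glucuronic acid or capped branch in the way. Any of these could leave a plain arabinose untouched, though labs report mixed results on whether neighbouring branches block GH62.

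A day at 2 µM is generous, and the complete shifts argue against simple underdigestion. However, the control only shows that the enzyme handles that particular arrangement on xylotriose. An oligo that cannot bind productively would look exactly like one with no plain branch, and its whole area would go in the wrong column.

Book the CE and count the movers as planned, but log the rest as "GH62-resistant, unassigned" and treat the summed area as a minimum. Before calling any of those negative, digest the resistant fractions with a GH51 arabinofuranosidase, whose pocket depends less on the backbone. Loss of one arabinose would support a missed plain branch, though some GH51s also attack doubly substituted terminal xylose, so ambiguous or still resistant peaks should stay unassigned. I'm fairly confident about the movers. I can't tell whether your stationary peaks hide plain branches, but the risk of undercounting is real.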